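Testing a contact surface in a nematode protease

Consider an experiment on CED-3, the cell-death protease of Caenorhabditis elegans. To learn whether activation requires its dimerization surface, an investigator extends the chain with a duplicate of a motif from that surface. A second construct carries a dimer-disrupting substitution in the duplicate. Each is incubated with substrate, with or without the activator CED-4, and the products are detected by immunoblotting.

Product bands arise from enzyme that escapes capping by its tail. At equilibrium, a simple estimate of the uncapped share is 1/(1 + C/K), with C the effective tail concentration and K the dissociation constant of the free motif. Tethering can put C in the millimolar range, so even feeble binding can cover most sites. Moreover, a substitution that acts twice in a symmetric dimer acts only once between tail and intact enzyme. Both constructs may thus give blank lanes, falsely suggesting that fusion ruins the protease.

The safer control is a scramble. Retain the linker and amino acid composition, and reorder the motif to misalign its key contacts. Assay it beside unfused and native-tail enzymes at one concentration. Specificity requires inhibition by the native tail and full activity with the scramble. An inhibitory scramble calls for a different scramble and a linker-only construct.

Repeat this validation whenever enzyme form, activator or buffer changes, since stronger self-association can bring stronger capping. The supporting evidence is narrow and should not be presumed to cover CED-3.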